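An analysis can produce the very species it reports. That is the thread in today's reading. During electrospray, surfactants with one rhamnose sugar can yield ions matching two-sugar versions, probably by picking up loose sugar in the source. The mass is right, so only separate evidence, such as chromatography, exposes them.

Likewise, when PCR copies a long and a short splice form together, their strands can pair into looped hybrids. These lag on a gel and look like new transcripts, although they were assembled in the tube.

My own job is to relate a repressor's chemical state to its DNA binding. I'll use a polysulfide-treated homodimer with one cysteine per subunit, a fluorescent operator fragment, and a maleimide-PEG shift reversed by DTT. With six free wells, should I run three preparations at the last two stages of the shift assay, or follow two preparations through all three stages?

The first layout shows protein only after detection chemistry has had a chance to change it. Labeling is my ion source or PCR, and PEGylated monomer is my plausible extra band. Worse, mine needn't be faint. An entirely covalent dimer can end up in it, probably through cleavage of a sulfur bridge. I could credit a binding change to persulfide when the binding reaction contained crosslinked protein.

I'll take the second layout. Repeating the reversible shift strengthens the case for sulfur uptake, but the prior form has to come from an unlabeled aliquot. Each preparation gets a polysulfide-only lane, a lane after 2 mM maleimide-PEG, and a lane after label plus excess DTT, all unboiled on a non-reducing gel. I'll interpret binding against the dimer fraction in that first lane.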